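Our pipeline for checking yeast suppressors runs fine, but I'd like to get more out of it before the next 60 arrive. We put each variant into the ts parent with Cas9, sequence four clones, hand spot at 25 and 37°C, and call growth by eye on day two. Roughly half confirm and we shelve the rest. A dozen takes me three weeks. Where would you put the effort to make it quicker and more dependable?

I'd put most of the effort into the readout. A single call by eye at 37°C on day two favours strong suppressors, so some of your shelved half may be real.

Find the lowest temperature at which the parent clearly fails, testing 33 to 37°C, and add that to your usual two. Grow clones to saturation in 96-well plates, make fivefold dilutions with a multichannel, and spot with that or a pin replicator. Include the parent and wild type on every plate, with each original isolate beside its rebuilds. Photograph on days two, three and four, and measure one unsaturated dilution in Fiji relative to growth at 25°C. Set the cutoff beforehand from the spread of parent replicates, and require two independent clones to agree.

For speed, run two batches of 30 in plate format, ordering all guides and donors together. Spot all four clones while sequencing is under way, and sequence just two at first if your editing is usually efficient. Choose those two without regard to growth, or you'll enrich for spontaneous suppressors. Carry a mock edit through each batch to see how often those arise. If guide cloning is your slow step, assemble the guide plasmid by gap repair during the yeast transformation.

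You may also be able to build fewer. Check the 60 for reversion of the ts allele and group the rest by gene. Where a gene has several independent hits, rebuild one or two alleles first.

Before shelving a negative, look at its original isolate. If that also fails, drop it. If it grows well, you probably have the wrong variant or only part of the cause, so check read depth for aneuploidy, then backcross the interesting ones to the ts parent and sequence pooled suppressed spores.

I'd pilot this on a dozen shelved variants and a few confirmed ones. The strains already exist, so within a week you'll know what the old assay was missing.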